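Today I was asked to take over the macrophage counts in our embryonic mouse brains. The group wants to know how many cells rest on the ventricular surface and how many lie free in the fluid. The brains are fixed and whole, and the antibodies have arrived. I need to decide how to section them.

Only adhesion keeps these cells in place. On mounted cryosections they would come off, lowering my surface count and posing as floaters. I will instead embed the unopened brain in agarose and cut roughly 500 µm vibratome slices. Then comes the essential step: with barely any handling, I drip agarose over each slice and let it set under a temporary coverslip. Only then do I immunostain, through the gel, and image away from the cut faces. The method is lightly tested, so I will compare reporter-labeled slices before and after staining.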